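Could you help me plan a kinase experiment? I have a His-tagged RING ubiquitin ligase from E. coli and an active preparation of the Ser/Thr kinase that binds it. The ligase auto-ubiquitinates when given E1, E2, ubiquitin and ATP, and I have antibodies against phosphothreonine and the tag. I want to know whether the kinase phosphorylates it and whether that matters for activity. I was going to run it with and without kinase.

Your no-kinase tube may already contain phosphorylated ligase. E. coli has Ser/Thr kinases, and phosphate acquired during expression could fill the target sites and support activity, making your kinase look irrelevant. How often this happens is unknown, so make your own baseline.

1. Dialyze the ligase and save an untreated portion.
2. Treat another portion with lambda phosphatase in its buffer with 1 mM MnCl₂ for two hours at 30°C, raising the dose until the phospho-signal stops falling. Carry along a mock without phosphatase.
3. Repurify to remove the phosphatase. Avoid heat and EDTA, which can damage the zinc-binding RING.
4. Split the stripped ligase between active and kinase-dead kinase, with 0.2 mM ATP and the kinase's preferred metal, for one hour at 30°C.
5. Divide each sample's phospho-signal by its tag signal, and assay equal amounts for activity.

If both readouts drop with phosphatase and recover with active kinase, phosphorylation probably promotes activity. Recovery is essential, since damage alone could cause the drop. If activity survives verified stripping, phosphate is dispensable in this assay.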